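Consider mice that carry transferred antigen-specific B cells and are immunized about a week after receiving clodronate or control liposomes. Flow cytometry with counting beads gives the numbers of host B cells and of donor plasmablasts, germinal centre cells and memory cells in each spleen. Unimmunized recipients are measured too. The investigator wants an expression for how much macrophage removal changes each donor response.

The telling detail is clodronate, which can leave the whole B cell compartment depleted well beyond that week.

Let B be total splenic B cells and f the fraction belonging to one donor subset. The subset count is N = B × f. Writing R for the treated-to-control ratio gives R(N) = R(B) × R(f).

If donors track the compartment and priming is unaffected, R(f) = 1, yet every count falls by R(B). Dividing removes this shared factor. Therefore calculate 100 × N ÷ B for each mouse, compare the logarithms with experiment as a block, and report B separately. When donors contribute appreciably to B, divide by host cells. A selective defect should also lower the subset's share of donor cells.

The tracking assumption predicts equal donor frequencies in unimmunized groups. If their donor counts are equal instead, use N. If neither holds, divide N by the corresponding group's mean unimmunized donor count.

The algebra is exact, but reports of shrinkage are sparse and mixed across labs, so measure R(B) yourself.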